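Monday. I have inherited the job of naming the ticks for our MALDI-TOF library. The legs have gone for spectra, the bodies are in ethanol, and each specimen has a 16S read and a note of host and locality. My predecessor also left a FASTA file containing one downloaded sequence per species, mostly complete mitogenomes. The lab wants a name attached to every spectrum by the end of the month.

Whatever name I enter will be repeated for every future spectrum that matches, so what supports those FASTA labels? With one record per species, I cannot tell. A mitogenome whose 16S belongs to another tick would give me a perfect match and a wrong name, whatever cutoff I chose.

First I need a list of candidates for these hosts and localities, synonyms included. Any species without a 16S reference cannot compete for the top hit, so I'll sequence identified vouchers to cover it.

Next I want several independently identified sequences for each name. I'll trim them all to our amplicon, align them with the queries and run a maximum-likelihood tree with bootstraps. Does each inherited record sit with its namesakes? Those that don't get quarantined, although some may prove to be real lineages.

Only then will I calculate distances, as differing sites over compared sites, and put cutoffs between the within-species and between-species values. A tick enters the library when morphology and COI also agree. Finally, I'll challenge the database with known specimens I kept out.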